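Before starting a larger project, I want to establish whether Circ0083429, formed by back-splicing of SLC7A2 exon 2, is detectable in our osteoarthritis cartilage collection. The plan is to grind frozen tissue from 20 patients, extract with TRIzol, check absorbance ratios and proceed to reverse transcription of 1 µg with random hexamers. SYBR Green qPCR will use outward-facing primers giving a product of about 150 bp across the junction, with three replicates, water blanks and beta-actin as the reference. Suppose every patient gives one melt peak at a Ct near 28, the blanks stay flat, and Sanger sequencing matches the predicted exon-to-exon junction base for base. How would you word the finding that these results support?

Following the template from tissue to trace, the first possible stowaway is genomic DNA, since TRIzol carries some over. Outward-facing primers give no product from the normal locus, though, and a duplicated exon would ordinarily retain intronic sequence between its copies. An exact exon-to-exon join in all 20 patients makes DNA a very unlikely source.

Reverse transcription can create junctions by template switching, but these tend to fall at short repeats, and would rarely land precisely on both splice sites. Linear RNA with a repeated exon, made by trans-splicing, could give the identical junction. Your assay cannot exclude that, but ordinary back-splicing is much the likelier source of a consistent signal at the predicted junction of an annotated circle.

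I would write: "The back-splice junction of Circ0083429 was detected in all 20 osteoarthritis cartilage samples by divergent-primer RT-qPCR (Ct about 28), and its identity was confirmed by Sanger sequencing." That answers your detectability question and justifies proceeding. Before claiming to have demonstrated circularity itself, show RNase R resistance relative to linear SLC7A2 in a few samples, which can be the larger project's first step.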